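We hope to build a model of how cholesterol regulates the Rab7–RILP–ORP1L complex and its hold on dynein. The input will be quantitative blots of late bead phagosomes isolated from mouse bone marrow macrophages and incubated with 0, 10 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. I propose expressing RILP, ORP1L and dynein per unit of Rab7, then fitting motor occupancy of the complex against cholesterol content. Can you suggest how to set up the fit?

Get amounts per phagosome before fitting anything. Rab7 is itself sensitive to extraction: expect about half to leave while dynein stays put and becomes less clustered. Your fit would read that as doubled occupancy and suggest that cholesterol removal strengthens motor binding.

Count the washed phagosomes, load equal numbers, and give all four proteins their own dose curves relative to mock. Don't assume that RILP or ORP1L follows either Rab7 or dynein. There is no agreement among labs on this response, so establish it in several of your own preparations, with imaging to confirm the blots.

Retained dynein would not tell you what anchors it. It might use a Rab7-independent contact on its light intermediate chain, or the leftover Rab7 might suffice. Both ideas are conjecture, so build neither into the model as fact.

If dynein tracks Rab7 downward, fit a model with coupled loss. If it stays level, fit dynein per phagosome as a separate variable, and measure its clustering and activity before assigning the complex a role in release.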